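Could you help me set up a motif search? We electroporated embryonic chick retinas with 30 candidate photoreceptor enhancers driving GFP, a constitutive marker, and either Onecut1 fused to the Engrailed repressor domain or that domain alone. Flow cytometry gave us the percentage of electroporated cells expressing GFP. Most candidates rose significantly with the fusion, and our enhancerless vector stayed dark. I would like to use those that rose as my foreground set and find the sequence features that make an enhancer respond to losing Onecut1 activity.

Rebuild your foreground set first. Such fusions can lift even unrelated enhancers about 2- to 4-fold while an enhancerless vector stays dark, so your list may be mostly background. That estimate rests on little evidence, so measure your own.

Rerun the candidates under both effectors alongside a countable, same-backbone enhancer from an unrelated retinal cell type, with neither enhancer nor cell type specifically controlled by Onecut1. Divide each candidate's fusion-over-control fold change by this reference's. Search for motifs only among significantly increased candidates whose ratio clearly exceeds 1 in two independent experiments.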